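What happens when a control lacks more than we intended? In fission yeast, a frameshift in a retrotransposon's integrase supposedly shows how much recombination remains when only integration fails. But the missing protein also promotes recombination, so the baseline sinks and mutants with earlier defects pass. Any reference with an uncounted loss can flatter its comparisons.

**Exercise**

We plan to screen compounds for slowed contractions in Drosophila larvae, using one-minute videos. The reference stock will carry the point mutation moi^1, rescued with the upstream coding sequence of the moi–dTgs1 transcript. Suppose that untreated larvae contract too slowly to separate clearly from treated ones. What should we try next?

**Solution**

This reference also presumes a single loss, though one lesion can disable several functions housed together. Integrase holds two activities in one protein, and this transcript holds two proteins in one RNA. Indeed, moi^1 leaves about half the normal dTgs1, by an unsettled mechanism. Restoring Moi alone yields living but slow larvae, so harmful compounds could look harmless.

Rebuild the stock with both coding sequences intact, using the genomic fragment under a tubulin promoter. Confirm dTgs1 recovery by replicated blots of control, mutant and rescued larvae. Screen once untreated contraction rates match those of background-matched wild type.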